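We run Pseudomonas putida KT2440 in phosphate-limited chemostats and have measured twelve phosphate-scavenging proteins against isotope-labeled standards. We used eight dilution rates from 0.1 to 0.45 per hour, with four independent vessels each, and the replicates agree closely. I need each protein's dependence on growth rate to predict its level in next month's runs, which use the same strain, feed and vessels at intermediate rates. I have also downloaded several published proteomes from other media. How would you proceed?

Fit your own measurements by ordinary regression.

Relying on one study causes trouble when its slopes are meant to describe how genes respond to growth in general. Its particular errors and media can then flip signs and obscure a genome-wide pattern, and it pays to combine separately fitted slopes from every suitable dataset.

Your predictions, though, are for the very strain, feed and equipment you measured. Whatever is peculiar to phosphate limitation is part of what you want to predict, and your independent vessels already show how reproducible it is. Averaging in other media would blur that response.

For each protein, regress the natural log of abundance on dilution rate, which equals growth rate at steady state. Treat each vessel as one observation, and keep the intercept, slope and standard errors. Inspect the residuals, and allow a curve if they bend systematically. Then read off the expected level at each planned rate with a prediction interval, and transform back to your original units. Keep those predictions between 0.1 and 0.45 per hour. You can leave the downloaded tables aside.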